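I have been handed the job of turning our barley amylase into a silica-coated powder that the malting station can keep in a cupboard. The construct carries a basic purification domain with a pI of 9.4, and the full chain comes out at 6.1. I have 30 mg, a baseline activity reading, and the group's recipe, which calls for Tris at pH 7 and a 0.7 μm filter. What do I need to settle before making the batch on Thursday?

Ordinarily I would follow the Tris recipe, but it suits proteins with a pI near 9, and mine could leave the filter practically empty. The basic domain is no guarantee. I have to go by the whole chain, which will be negative at pH 7 and probably attract anionic silica poorly. Any particles may stay small enough to wash straight through.

Could I bring them down with magnesium? That might give me a convincing solid with most of the amylase still in the liquid.

My first choice is therefore 50 mM glycine at pH 7.4, which can capture nearly everything. I must remove the Tris, omit additives and watch the pH, as glycine hardly holds it there.

Support for this is narrow, so I will set up 1 mL each in glycine, Tris, and Tris with 20 mM calcium chloride, alongside protein-free blanks. Protein goes in at 1 mg/mL and prehydrolysed tetraethyl orthosilicate at 1:50. After an hour I will spin at 14,500 × g, wash with water and calculate capture as 1 − (protein mass in supernatant and wash)/(input mass). The highest value decides Thursday's buffer.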